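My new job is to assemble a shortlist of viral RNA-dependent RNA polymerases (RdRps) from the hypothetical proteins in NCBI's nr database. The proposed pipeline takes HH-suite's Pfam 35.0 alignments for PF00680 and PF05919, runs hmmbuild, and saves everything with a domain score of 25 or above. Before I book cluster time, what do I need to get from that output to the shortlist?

I can't trust the family names here. Most of this output will look more like reverse transcriptase (RT) than RdRp, leaving my list potentially an order of magnitude too long. Each hit needs an RT score for comparison.

So I'll infer a tree per alignment, pick out the RdRp group by its named polymerases and the RT group by its maturases, and train a profile on each. Others have worked this way, albeit without tallying the true RdRps discarded. I'll score everything twice and shortlist only proteins that favor RdRp.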